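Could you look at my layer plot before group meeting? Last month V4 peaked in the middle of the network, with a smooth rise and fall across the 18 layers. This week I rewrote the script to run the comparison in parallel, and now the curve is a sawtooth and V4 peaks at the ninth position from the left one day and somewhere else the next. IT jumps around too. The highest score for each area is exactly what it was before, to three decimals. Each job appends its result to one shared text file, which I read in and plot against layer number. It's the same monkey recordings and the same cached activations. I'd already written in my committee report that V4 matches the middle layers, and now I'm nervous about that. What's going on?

Almost certainly your scores are right and their order is scrambled. Parallel jobs append to the file as they finish, but your plot treats the first line as layer 1, the second as layer 2 and so on. Finishing order changes between runs, which gives you a sawtooth with a wandering peak. The unchanged maxima are the giveaway, since shuffling moves the highest score without altering it.

The quickest check is to sort this week's 18 V4 scores by value and compare them with last month's, also sorted. If the lists match, you have the same results in a different order. If you didn't keep the old numbers, run the new script with one worker and a fresh output file, and the smooth curve should return.

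To fix it, have each job write its own small file containing the area, layer index, layer name and score, then merge those and sort by index. Separate files also avoid simultaneous writes, which can lose or garble lines on a cluster. Sort the index as an integer, or layer 10 will land before layer 2. Use a new output folder for every run so that old results can't creep in, and have the plotting script check that there's exactly one score per layer for each area. Unless the current file or job logs identify the layers, rerun rather than trying to reconstruct the order.

If the sorted scores don't match, look first for missing lines or leftovers from earlier runs. Then run a single layer through both scripts and compare the inputs, including any random cross-validation splits.

Nothing here undermines your committee report, because that statement came from the serial analysis, where the layers stayed in order. For group meeting, show the corrected curve overlaid on last month's if you have time to rerun. Otherwise, last month's plot is fine to present.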